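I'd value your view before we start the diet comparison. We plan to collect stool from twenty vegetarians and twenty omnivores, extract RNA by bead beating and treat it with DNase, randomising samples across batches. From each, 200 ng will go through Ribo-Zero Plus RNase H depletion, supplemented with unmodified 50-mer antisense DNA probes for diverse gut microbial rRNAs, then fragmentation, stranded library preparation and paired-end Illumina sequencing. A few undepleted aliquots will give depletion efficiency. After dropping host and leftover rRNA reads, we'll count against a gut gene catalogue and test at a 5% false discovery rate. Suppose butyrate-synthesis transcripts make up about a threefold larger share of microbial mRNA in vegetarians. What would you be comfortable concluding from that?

Let's write our measurement as butyrate-synthesis reads over all microbial mRNA reads, and ask what could move that ratio differently in the two groups. A shared protocol doesn't guarantee that bias cancels, because the diets may support different organisms.

We could first suspect depletion, since the probes may match one group's rRNA better. However, we discard leftover rRNA reads, so poorer depletion mainly costs depth. To distort the ratio, probes would have to direct RNase H against mRNA. Some off-target cutting is possible, but creating our result would mean removing roughly two thirds of the butyrate signal selectively in omnivores, across several genes and many species. That is implausible for probes aimed at rRNA. The workflow's DNase step removes the probes afterwards, and our undepleted aliquots offer a coarse check on pathway share if sequenced deeply enough.

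Next we have recovery. Many butyrate producers are Gram-positive, and organisms differ in how well they lyse and how well the catalogue represents them. Bead beating with randomised batches limits the lysis problem, and the major gut butyrate producers are well catalogued. We might get modest residual bias, but hardly threefold between diet groups, and a large shift in the denominator would show up in mapping rates.

So, provided the difference passes our 5% false discovery threshold, we can comfortably conclude that butyrate-synthesis transcripts make up a roughly threefold larger share of stool microbial mRNA in these vegetarians than in these omnivores, and that the difference is biological. It could reflect more butyrate producers, more transcription per producer, or both, which matched metagenomes would help separate. We would report it as an association with diet, leaving actual butyrate production and causation to further measurements. The plan can go ahead as it stands.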